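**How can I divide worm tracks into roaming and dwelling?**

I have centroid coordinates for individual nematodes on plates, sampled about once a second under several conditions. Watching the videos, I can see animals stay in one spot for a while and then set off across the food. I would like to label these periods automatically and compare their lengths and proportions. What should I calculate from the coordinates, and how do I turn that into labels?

**Best answer**

Use a hidden Markov model with Student's t emissions, a pooled covariance and a fixed switching penalty. The default Gaussian version can chop minutes of behavior into seconds. Tracks contain outliers even after taking logs, and a frame that fits neither Gaussian can still favor one by thousands to one, enough to force a switch. With t tails, that frame counts for little.

1. Calculate successive velocities v₁ and v₂. Set r = 1 if v₁·v₂ < 0, and 0 otherwise. This replaces turning angle, which is noisy at low speed and mostly records reversals.
2. Calculate speed and acceleration. Use |v₂−v₁|/Δt ordinarily and |v₂+v₁|/Δt when r = 1. Acceleration helps because it correlates with speed mainly during dwelling.
3. Track an immobilized worm to measure the noise in both, then apply asinh(value/noise) to get the vector x.
4. Code the emission as pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/ν)^(−(ν+d)/2), with ν = 5 and d = 2. Here q = (x−μ)ᵀS⁻¹(x−μ) and S = C(ν−2)/ν, while p, μ and C are the state's reversal probability, mean and covariance.
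5. Fix the switching probability at Δt/τ. Setting τ = 86,400 s still allows minute-long bouts, because it acts as an evidence threshold. Try 300 s for faster changes.
6. Fit one state and duplicate it with slightly different speeds.
7. Run forward-backward, update p, μ and C as posterior-weighted moments, and pool C across states. Repeat to convergence with transitions fixed.
8. Run one unconstrained pass for separate covariances and transition rates, and label frames by their most probable state.
9. Shuffle the feature vectors in time and refit. One state should dominate, with hardly any switching. Also vary τ and report it, since durations can move severalfold.

Compare conditions under common state definitions, but fit individuals too, because movement within a state can change. Don't use this penalty to find events lasting only a frame or two.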